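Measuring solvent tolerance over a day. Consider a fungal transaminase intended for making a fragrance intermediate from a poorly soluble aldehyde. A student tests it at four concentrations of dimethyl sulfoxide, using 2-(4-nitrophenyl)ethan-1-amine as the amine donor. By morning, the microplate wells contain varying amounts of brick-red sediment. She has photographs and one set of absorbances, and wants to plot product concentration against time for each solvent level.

The sediment forms when deaminated donor reacts with unused donor. Resuspending it before each reading seems natural, but an opaque suspension gives errors of uncertain size and direction. The solid becomes measurable when it is deposited on an adhesive seal, where it forms a transparent colored coating.

To achieve this, close fresh 200 µL reactions with optically clear adhesive PCR film and record a baseline. Shake the plate film side down at 600 rpm and 37 °C, so that the liquid wets the adhesive. For each measurement, set it upright, average nine positions per well at 440 nm, and return it to the inverted position. One film must stay attached throughout, because replacing it removes the coating and makes every later value too low.

Pyruvate standards of 0.1–1.0 mM, treated alike and reacted to completion, supply a calibration line. Within that range, product equals (blank-corrected absorbance − intercept) / slope. Experience covers only one film type and 36 hours, so the student should check linearity and leakage at each solvent level.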